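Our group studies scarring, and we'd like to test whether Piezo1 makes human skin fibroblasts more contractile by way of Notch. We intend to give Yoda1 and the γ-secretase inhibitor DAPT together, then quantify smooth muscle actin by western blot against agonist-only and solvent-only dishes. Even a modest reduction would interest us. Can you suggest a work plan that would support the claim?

Your priority is to learn whether DAPT changes how strongly the fibroblasts are stimulated. In static cultures of human cardiac microvascular endothelial cells, combining it with 0.5 µM Yoda1 leaves a smaller calcium response, around 70% of normal on the sparse evidence available. This isn't established for fibroblasts, but if it occurs, a slightly fainter actin band would not by itself implicate Notch or even γ-secretase.

1. **Record the upstream signal.** Give your fibroblasts 2 µM fura-2-AM for one hour, followed by a 30-minute wash. Acquire a 60-second baseline and add Yoda1, keeping drug doses and timing the same as for the blots. Cover each inhibitor and its solvent, with and without agonist. Subtract baseline from the 340/380 ratio and compare the areas under the curves.

2. **Interrupt Notch at a different step.** Test the ADAM10 inhibitor GI254023X on both actin and calcium. In the endothelial cells, 5 µM suppresses Notch1 cleavage and target induction without a detectable calcium change. It counts as corroboration only if it spares calcium in your dishes too.

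3. **Show that the drugs act.** Start from the readouts that work in endothelium with 0.2 µM Yoda1: cleaved Notch1 at 30 minutes, and HES1, HEY1 and DLL4 transcripts at two hours. Use one shared solvent control as the reference, since both inhibitors lower basal cleavage and ratios to a barely visible band are unreliable.

4. **Address the receptor.** Neither protease is exclusive to Notch1, so NOTCH1 knockdown is worth attempting. Repeat the calcium recording in those cells.

An unchanged calcium response under DAPT makes this concern unlikely. If the response shrinks, avoid adjusting the actin result by that percentage, because the relationship may not be proportional. Make the pathway claim only if a calcium-sparing blocker also reduces actin induction. If DAPT alone does so, report an inconclusive result that weaker calcium signalling might explain.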